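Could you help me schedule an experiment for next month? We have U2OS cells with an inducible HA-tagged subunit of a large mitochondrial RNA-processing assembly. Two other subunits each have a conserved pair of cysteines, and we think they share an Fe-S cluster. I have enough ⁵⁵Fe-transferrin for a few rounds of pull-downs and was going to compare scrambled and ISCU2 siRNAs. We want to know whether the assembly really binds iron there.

Spend your label on depleting the two cysteine-bearing subunits. ISCU2 knockdown causes mitochondrial iron accumulation, and probable aggregates on the resin could push counts upward even as a real cluster disappears. Removing the ligands should spare iron regulation.

1. Prepare a background line expressing an unrelated HA-tagged mitochondrial protein.
2. Transfect scrambled or subunit siRNAs on days zero and three. Label from day three, induce the bait on day four, and harvest on day six.
3. Count lysate ⁵⁵Fe per milligram of protein. If conditions differ appreciably, do not trust the comparison.
4. Express resin counts per milligram of input. You are looking for an excess over background that shrinks after subunit depletion. Blot for bait and partners to see what remains assembled.
5. Complement with RNAi-resistant wild-type or cysteine-substituted subunits and assess function and assembly. A failing mutant is informative only if it is expressed and wild type rescues.

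Assigning cluster type will require structural or spectroscopic work. This approach rests on limited evidence, and not every lab sees ISCU2 inflate counts, so include a small ISCU2 pilot measuring lysate and control-resin iron.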